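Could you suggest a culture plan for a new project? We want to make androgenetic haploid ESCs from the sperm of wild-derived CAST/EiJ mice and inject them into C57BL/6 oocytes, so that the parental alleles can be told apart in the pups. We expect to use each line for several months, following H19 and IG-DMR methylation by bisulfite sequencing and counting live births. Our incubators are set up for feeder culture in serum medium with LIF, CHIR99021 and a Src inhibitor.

The natural choice is to leave the lines in the medium you already use, and the first methylation results would probably look reassuring. In that medium, however, androgenetic haploid cells from laboratory mice lose methylation at both regions over later passages, and births decline. Deriving directly in serum-free N2B27 gives outgrowths that cannot be passaged.

Starting in serum and leaving it early preserves both marks to about passage 60 in C57BL/6 and B6D2F1 lines. For CAST/EiJ, this is the place to start, with your sequencing as the check.

1. Add a2i/LIF to both media: 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Keep the cells on feeders at every stage.
2. Remove the zona and plate the blastocysts in DMEM containing 15% fetal bovine serum, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
3. After one or two passages, change permanently to DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX, without serum. This is the decisive step, so do it while the cells still look fine. Replace the whole formulation, since the benefit could come from the base or supplements as well as from removing serum.
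4. Sort for haploid cells at regular intervals.
5. Bisulfite-sequence both differentially methylated regions early, and freeze a well-methylated stock.
6. Repeat the assay about every ten passages and after any editing or cloning. If either region drops, thaw the stock or try a highly methylated subclone.

Assay the two regions themselves, because a genome can be well methylated overall while its imprints are gone. Schedule your injections with the CAST/EiJ lines that hold both marks through successive tests in N2B27.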